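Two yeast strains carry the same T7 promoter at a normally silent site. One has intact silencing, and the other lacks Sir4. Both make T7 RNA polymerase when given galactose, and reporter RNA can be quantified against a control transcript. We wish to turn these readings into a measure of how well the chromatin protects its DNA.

Let U(t) and S(t) be normalized RNA in the unsilenced and silenced strains after exposure time t. Repression is R(t) = U(t)/S(t).

U climbs quickly and peaks within hours. S starts near baseline but keeps creeping upward as the chromatin leaks. Hence R eventually falls, and continuous galactose growth can reduce roughly hundredfold protection to a few fold.

It follows that t must be short and known. Grow cells in raffinose, add 2% galactose, and sample at 0, 0.5, 1, 2, 4 and 8 hours. Report R and t where U is strong and S remains low, usually around two hours.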